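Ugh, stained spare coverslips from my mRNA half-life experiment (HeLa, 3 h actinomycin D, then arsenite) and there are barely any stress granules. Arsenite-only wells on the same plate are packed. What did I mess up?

Probably nothing. Hours of actinomycin D can itself suppress stress granules. It moves nuclear RNA-binding proteins such as HuR and TIA-1 into the cytoplasm, a shift that may keep mRNA released from polysomes soluble. Your packed arsenite-only wells show that the stress and staining worked.

To confirm, compare 0, 15, 60 and 180 minutes of pretreatment with matched DMSO, co-staining for HuR. Suppression should grow as HuR's nuclear to cytoplasmic ratio falls, and 1 µM triptolide should reproduce it if transcription is responsible. Score with a cytoplasmic marker, such as G3BP1 or eIF3b, in case yours simply relocated, and blot phospho-eIF2α, which should still rise with arsenite.

Your half-life measurements in unstressed cells aren't undermined by this. If you wanted decay during stress, though, use a 4-thiouridine pulse-chase, since your actinomycin-treated cells lack normal granules.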